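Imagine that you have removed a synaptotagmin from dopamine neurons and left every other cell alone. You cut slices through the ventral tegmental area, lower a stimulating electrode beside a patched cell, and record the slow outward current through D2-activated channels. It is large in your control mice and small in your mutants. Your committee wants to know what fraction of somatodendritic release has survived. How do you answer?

Silence the norepinephrine axons, in mutants and controls alike, before you divide anything. Your electrode excites them along with everything else, and what they release reaches the same D2 receptors. Your deletion never touched them. Add the same amount to a small numerator and a large denominator, and the fraction grows. In the nigra, that addition can be around half the mutant signal. Here it may differ, so you must measure it.

With glutamate and GABA responses blocked, collect three stable baseline peaks, a minute apart. Wash in one micromolar UK14,304, which shuts down release through α2 autoreceptors. After roughly eight minutes, average three peaks again. Now replace it with one micromolar idazoxan, the antagonist, for another eight. A dying recording won't recover, whereas an inhibited input will.

Take the amplitudes in UK14,304, average by animal, and divide the mutant mean by the control mean. Show your committee the untreated ratio too. And tell them that you measured drug-resistant current, which need not track the amount of dopamine in a straight line.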